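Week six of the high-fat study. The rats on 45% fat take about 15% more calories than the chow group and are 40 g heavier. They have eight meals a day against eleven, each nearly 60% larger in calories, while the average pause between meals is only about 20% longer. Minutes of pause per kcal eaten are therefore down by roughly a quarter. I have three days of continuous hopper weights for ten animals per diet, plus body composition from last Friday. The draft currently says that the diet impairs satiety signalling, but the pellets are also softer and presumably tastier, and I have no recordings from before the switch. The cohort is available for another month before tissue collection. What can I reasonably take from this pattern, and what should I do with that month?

You can say that the high-fat rats eat larger, fewer meals and pause less per calorie, but not yet that satiety signalling is impaired. Larger meals point to meal termination, which palatability, softness and energy density can all shift with normal signalling. The pause ratio adds little independent evidence, because animals eating more calories per day must average fewer minutes per calorie. It also tends to fall with larger meals anyway, since it ignores baseline waiting time and food left from earlier meals. I'd write that "high-fat feeding increased meal size without a proportionate increase in the intermeal interval".

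First, reanalyse meals in grams, since energy density may explain much of the 60%. Separate light and dark phases, check that the pattern survives meal criteria of 5, 10 and 20 minutes, and measure spillage, as soft pellets crumble. Missing baselines matter little if allocation was random.

Then regress each pause on estimated gut fullness at its start, with rat as a random effect, and compare diets at matched fullness. Estimate fullness x by adding each meal to what remains, emptying as dx/dt = −k√x, with one k chosen to predict held-out chow intervals. Treat this as exploratory, since the model rests mainly on chow feeding, and only measuring emptying can separate altered emptying from altered sensitivity.

Spend the month testing both groups on the same food. In week one, record a few more baseline days and train them to drink a liquid diet such as Ensure until intake is stable. In week two, give a fixed preload of about 10 to 15 kcal or an equal volume of noncaloric control, in balanced order, and measure test intake 30 minutes later. In week three, compare saline with CCK-8 at about 1 and 3 micrograms/kg intraperitoneally, just before a 30-minute meal, following a short, standardised fast. Leave two days between tests, base doses on lean mass consistently if adiposity differs much, and check that your approval covers these procedures.

Weaker suppression in the high-fat group, tested as a diet by treatment interaction, would support reduced sensitivity, though it would not separate diet from obesity. Similar suppression would favour the food's properties, provided the confidence interval is reasonably tight. If you can manage only one test, choose the preload.

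Keep the last week undisturbed on the usual diets and repeat body composition. I'd avoid swapping diets in this cohort, because rats moved from high-fat food to chow undereat for days, and the swap could compromise your tissues.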